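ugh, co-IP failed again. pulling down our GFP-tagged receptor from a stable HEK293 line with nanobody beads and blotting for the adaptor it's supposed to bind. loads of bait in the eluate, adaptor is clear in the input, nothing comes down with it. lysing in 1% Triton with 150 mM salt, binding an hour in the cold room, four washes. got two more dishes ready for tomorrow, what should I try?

Most likely the complex is falling apart in Triton or during washing. I'd crosslink one dish: rinse in PBS, add 1 mM fresh DSP for 30 minutes at room temperature, quench with 20 mM Tris for 15 minutes, then lyse as usual and elute in reducing buffer. Lyse the other in 1% digitonin or 0.5% DDM, with three quick washes in dilute detergent.

If binding depends on activation, stimulate both dishes with ligand first, and include phosphatase inhibitors either way. Save the flow-throughs and pellets to see where the adaptor goes.

A crosslinked band will need confirming against a GFP-only control. If both are blank, GFP may be blocking the binding site, so move the tag, or try proximity labelling for a fleeting interaction.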